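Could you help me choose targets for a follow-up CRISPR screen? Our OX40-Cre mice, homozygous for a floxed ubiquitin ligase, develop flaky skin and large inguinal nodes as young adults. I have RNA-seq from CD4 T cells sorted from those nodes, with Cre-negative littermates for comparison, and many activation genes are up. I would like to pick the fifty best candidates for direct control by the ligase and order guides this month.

Hold the order. OX40-Cre also deletes extensively in healthy epidermis and follicles, so treat your mice as T cell plus keratinocyte knockouts. Diseased skin can activate even wild-type T cells, filling your list with secondary responses.

Reconstitute irradiated, congenic, Cre-negative hosts with mutant marrow or Cre-positive marrow carrying wild-type ligase alleles. After eight to twelve weeks, confirm chimerism and sequence donor T cells matched for activation state. Choose candidates from changes that follow donor genotype. Keep donors with strong deleted ear bands unless sorted B cells also show deletion, since epidermis alone can explain those bands.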